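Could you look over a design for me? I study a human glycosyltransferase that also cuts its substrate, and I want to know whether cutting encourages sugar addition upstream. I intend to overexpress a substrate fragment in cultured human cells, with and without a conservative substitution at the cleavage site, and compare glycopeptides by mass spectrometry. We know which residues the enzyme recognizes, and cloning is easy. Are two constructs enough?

What stands out is that one enzyme performs both reactions, so altering its cleavage site may also disturb its sugar transfer. With O-GlcNAc transferase and a single-repeat HCF-1 fragment overexpressed in HEK 293 cells, even conservative substitutions there reduce upstream glycosylation, probably by trapping the enzyme. Loss of cleavage alone does little. For your enzyme, that is a reason to check.

Add a mutant that disrupts docking but retains the cleavage residue, and a deletion of the complete recognition sequence. Express all four constructs at matched levels, in replicate, and verify that the mutants stay intact. Measure the wild-type precursor and product separately. In every sample, express each glycoform of one upstream peptide as a fraction of all its forms, including the bare peptide.

A decrease seen only with the cleavage-site substitution is an artifact. Should the docking mutant also lose sugar, you must separate lost recruitment from lost cleavage before interpreting it. Otherwise, adopt the docking mutant as your uncleavable control, with the deletion as confirmation.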